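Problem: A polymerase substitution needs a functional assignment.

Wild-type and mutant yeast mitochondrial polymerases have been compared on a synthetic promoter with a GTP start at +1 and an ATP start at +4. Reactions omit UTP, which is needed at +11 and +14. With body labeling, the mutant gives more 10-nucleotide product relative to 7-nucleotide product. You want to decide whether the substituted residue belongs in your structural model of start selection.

Possible cause: The mutant may simply bypass the first stop more readily. Chains running from +4 until the stop at +14 are also 10 nucleotides long, so that band only caps the possible upstream contribution.

Action: Repeat both reactions with γ-32P ATP as the sole label, using inactive-enzyme controls and no phosphatase. Each long-to-short ratio gives read-through molecules per short molecule. Multiply it by the molar amount of body-labeled 7-mer made under identical conditions, then by the read-through product's labeled phosphate count. Subtract this from the moles of labeled phosphate in the 10-mer band. Implicate the residue in start selection only if the shift survives.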